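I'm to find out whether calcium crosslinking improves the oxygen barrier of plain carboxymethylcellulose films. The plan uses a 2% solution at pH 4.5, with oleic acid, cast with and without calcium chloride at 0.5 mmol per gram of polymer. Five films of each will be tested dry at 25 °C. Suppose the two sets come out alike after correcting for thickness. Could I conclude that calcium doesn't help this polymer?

I'd be letting one salt speak for a metal, while working near the pKa of the groups meant to bind it. In that situation the treatment may change two things together, supplying the linker while shifting the pH so that fewer sites can accept it.

This polymer's pKa is about 4.4, so only around half its carboxyls start out charged. If calcium chloride acidifies the solution, as it does pectin blends, that share will shrink. A null result might then make me discard calcium when only its chloride had failed.

In pectin films, the counter-ion can affect the oxygen barrier at a fixed calcium dose, with propionate or acetate outperforming chloride, probably by raising the pH and permitting more crosslinks. Other labs' results are mixed, and carrying this over to my polymer is a guess that needs testing. I'll add five films made with 93 mg calcium propionate per gram of polymer, matching the 56 mg of anhydrous chloride. I'll record each casting pH and compare permeance times thickness across all three sets before saying anything about calcium.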